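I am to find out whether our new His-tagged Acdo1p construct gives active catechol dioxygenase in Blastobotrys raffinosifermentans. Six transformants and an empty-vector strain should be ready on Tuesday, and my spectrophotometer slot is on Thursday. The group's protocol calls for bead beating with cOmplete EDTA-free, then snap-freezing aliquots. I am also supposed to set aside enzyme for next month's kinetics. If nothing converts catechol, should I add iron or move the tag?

The first thing I need to move is my booking. That protocol could make six good transformants look dead. The cocktail can take away over 90% of this enzyme's activity, even when it goes in at lysis, and liquid nitrogen would destroy the rest. Refrigerating the lysates won't solve it, because I would lose about half by Wednesday.

I'll have the instrument ready before I harvest. Then I'll beat the fresh cells cold in buffer near pH 7.5, made up without cocktail or EDTA, and read the lysates at once. Each cuvette gets 50 mM Tris-HCl, pH 7.5, and 0.5 mM catechol, at 20-25°C. I need a known-active sample as well as the empty vector, ideally Acdo1p itself, since another species' enzyme can't vouch for my buffer.

I'll take the slope per minute at 260 nm and subtract the empty-vector slope. My U/mL is then (net slope × assay volume) / (16.8 × path in cm × lysate volume).

For next month's work, I'll put the best lysate straight onto a metal affinity column, desalt the eluate into PBS at pH 7.4 and leave it at 4°C. I can expect nearly full activity for about eight weeks. The tube needs a "do not freeze" label, because liquid nitrogen ruins the purified enzyme too. I must also keep nickel out of the cuvettes, along with zinc, EDTA and polyethylene glycols. Any of them at 1 mM costs roughly three quarters of the activity or more.

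I see no reason to add iron routinely. Ferric chloride at 1 mM does not improve enzyme that is already active, and the same concentration of ferrous sulfate roughly halves the rate. Iron loading and tag position become worth my time if the protein is soluble yet inactive in fresh, inhibitor-free lysate.

I'll rebook for Tuesday and make my own lysis buffer without the tablet.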